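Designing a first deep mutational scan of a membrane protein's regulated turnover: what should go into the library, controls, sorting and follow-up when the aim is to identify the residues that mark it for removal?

I would measure surface abundance with active versus inactive ligase, which separates resistance from altered expression.

- Make every single substitution across the transmembrane segment, flanks and cytoplasmic tail, using an extracellular tag and a linked expression reporter. Add combined lysine substitutions, since ubiquitination sites are often redundant.
- Include synonymous variants, stops and any known resistant mutant. Pilot these first, aiming for at least fivefold wild-type downregulation.
- Also pilot a length-matched polyvaline transmembrane segment, keeping the boundary anchors and confirming surface expression. If it stays sensitive, the replaced side chains are dispensable, and resistant substitutions there probably interfere with removal. If it resists, add candidate residues back.
- Deliver one variant per cell using a landing pad, or lentivirus at a multiplicity below 0.3.
- Sort ligase-positive cells into four bins, maintaining 500 cells per variant in two independent replicates. Sequence the input too.
- Retest 10 to 20 hits individually for internalization, half-life, ubiquitination and ligase association, then confirm the best at endogenous expression, because excess substrate can saturate turnover.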